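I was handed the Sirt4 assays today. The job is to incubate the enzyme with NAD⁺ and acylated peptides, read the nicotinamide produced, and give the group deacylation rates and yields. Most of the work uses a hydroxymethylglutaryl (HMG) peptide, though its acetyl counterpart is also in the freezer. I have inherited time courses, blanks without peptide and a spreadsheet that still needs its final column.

My first instinct is to copy net nicotinamide into the product column. But that counts NAD⁺ cleavage, which happens before the acyl group comes off. For acetyl peptide the two counts should agree. HMG peptide also prompts Sirt4 to hydrolyze NAD⁺ without finishing the job, so I should expect only about four products per ten nicotinamides. My column would be around 2.5 times too large.

Do the blanks save me? They cannot, since the extra hydrolysis starts only when peptide is added. Nor does it help that HMG peptide is a good substrate, because that says nothing about how much NAD⁺ is wasted along the way.

What I need most is a direct product measurement, so I will work in this order.

1. I will run both peptides under the inherited conditions, measuring nicotinamide and conversion over the same interval.
2. I will quench aliquots at the beginning and end with one volume of 0.5% trifluoroacetic acid.
3. I will quantify acylated and deacylated forms by HPLC against standards, and see whether the loss of one matches the gain of the other.
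4. For each peptide, I will calculate f as product formed divided by blank-corrected nicotinamide. If acetyl comes out well below 1, I will suspect my calibration or recovery first.
5. I will check that f stays the same at other times and peptide concentrations.
6. If it does, I will enter product as f × nicotinamide and remaining substrate as starting peptide minus product. Rates, kcat and kcat/KM also get multiplied by f.

Meanwhile, I can pencil in 0.4 for HMG. The evidence for that number is sparse, and I will not borrow it for other acyl groups, other sirtuins or whole proteins. Anyone needing an exact concentration for a later experiment will get a direct measurement.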